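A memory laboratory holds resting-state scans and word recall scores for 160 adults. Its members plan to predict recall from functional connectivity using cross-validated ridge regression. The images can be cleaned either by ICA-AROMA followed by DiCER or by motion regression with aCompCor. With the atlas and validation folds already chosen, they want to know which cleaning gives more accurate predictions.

Repeat everything from ICA through prediction about ten times, changing only the seeds, and report mean accuracy and its range.

To see why, write AROMA's output as A(X, z), for scans X and random starts z. DiCER fits its regressors to that output, amplifying differences, so accuracy is r(z) = f(DiCER(A(X, z))). Pooling participants does not eliminate z, and resampling them leaves z fixed. Only fresh starts expose its effect, potentially a few hundredths in r. If deterministic aCompCor's accuracy lies within the range, the better predictor depends on the run.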